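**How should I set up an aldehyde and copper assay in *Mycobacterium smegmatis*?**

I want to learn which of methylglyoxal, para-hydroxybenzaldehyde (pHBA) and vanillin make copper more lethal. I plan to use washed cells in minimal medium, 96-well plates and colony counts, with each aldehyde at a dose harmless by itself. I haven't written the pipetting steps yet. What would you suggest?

**Best answer**

You're ranking chemically different candidates, and it will be tempting to write one procedure for all of them. That partly ranks them by how well they tolerate your procedure. In yeast extracts used to make protein, creatine phosphate beats a sugar-based fuel after desalting but can lose in crude extract, probably because desalting removes molecules needed to use the sugar.

Your equivalent decision is when the aldehyde goes in. Any single choice could put a real sensitizer at the bottom of your list.

In *M. tuberculosis*, order of addition can flip the outcome. Methylglyoxal boosts killing when given with copper and reduces it when given earlier. With pHBA, a 24-hour lead boosts killing, and simultaneous addition appears to reduce it. Your species may differ, and this says nothing about vanillin's preference.

Run all three on both schedules, side by side, at several copper doses. Give each schedule untreated, copper-only and aldehyde-only controls, and plate from undiluted to about 10⁻⁶. Calculate log10(combination/aldehyde only) − log10(copper only/untreated). Negative means sensitization and positive means protection. Reject a compound only if it repeatedly fails on both schedules.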